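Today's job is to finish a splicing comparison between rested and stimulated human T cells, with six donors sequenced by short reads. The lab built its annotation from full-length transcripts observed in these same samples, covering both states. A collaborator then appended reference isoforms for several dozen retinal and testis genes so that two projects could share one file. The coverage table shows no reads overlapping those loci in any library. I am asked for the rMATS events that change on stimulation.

Do the appended isoforms call for any extra work? They would if they lay in genes that these cells transcribe. In that case rMATS would build new events from them, and an absent isoform could share exons or junctions with an expressed one whose counts change. The significant list could grow by both real and nonexistent events, and even a strict P cutoff would leave some false ones. I would then have to verify both paths of each call.

But these additions all sit at loci with no overlapping reads. Any event built there has nothing to count and no expressed neighbour to borrow from, so it cannot become significant. In the genes that do have reads, the annotated transcripts were observed whole in our own samples.

I therefore see no reason for a second annotation or a junction-by-junction audit. I'll run rMATS once with the shared file, account for the donor pairing, and apply our normal coverage, false discovery rate and inclusion difference thresholds. Then I'll send the ranked list to the lab.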